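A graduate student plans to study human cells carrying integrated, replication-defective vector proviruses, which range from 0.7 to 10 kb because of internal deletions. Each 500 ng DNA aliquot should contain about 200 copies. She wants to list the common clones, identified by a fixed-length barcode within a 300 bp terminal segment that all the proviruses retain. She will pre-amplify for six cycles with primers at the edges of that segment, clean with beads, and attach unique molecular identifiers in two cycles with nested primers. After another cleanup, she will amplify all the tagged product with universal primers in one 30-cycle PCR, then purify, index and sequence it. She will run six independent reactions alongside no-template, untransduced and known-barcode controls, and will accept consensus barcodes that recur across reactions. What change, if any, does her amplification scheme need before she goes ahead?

A size range of 0.7 to 10 kb would be alarming if the PCR had to cross each provirus, because short templates would soon overwhelm long ones. Here, however, the primers sit within a 300 bp segment that every provirus retains, and the barcode has a fixed length. Every clone therefore gives a product of the same size with the same primer sites. The deletions lie outside it, so neither amplification nor bead cleanup should favour the shorter proviruses. Barcode sequence may alter efficiency a little, but is unlikely to hide a common clone.

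Next, consider the six cycles that precede tagging. They turn about 200 templates into at most about 13,000, so each molecular identifier labels a copy, and several identifiers can descend from one provirus. This would be a flaw if she were counting original molecules. She only wants a list of common clones, and for that purpose the early copying helps, because it protects each barcode against losses during cleanup and tagging.

A polymerase error in those early cycles could survive consensus building, since it would be present before the identifier was attached. The same error is unlikely to reach appreciable abundance in several independent reactions, though, and her known-barcode control will show how often such variants pass. Likewise, the single 30-cycle PCR may reach a plateau and swap some identifiers between templates. With only one barcode per molecule, that mostly reassigns existing barcodes, and rare hybrids should fare badly under her consensus and recurrence rules. Dividing that PCR among more tubes would add little, as she already has six independent reactions. Contamination could recur, but her negative controls are there to detect it.

The remaining limit is sampling. A clone making up 2% of the proviruses contributes about four copies per aliquot and will be present in about 98% of aliquots. One at 0.1% will be present in fewer than a fifth and will usually fail to recur. That is an acceptable boundary for a study of common clones.

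We can be confident that the scheme suits her question. It needs no change, and she should go ahead.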